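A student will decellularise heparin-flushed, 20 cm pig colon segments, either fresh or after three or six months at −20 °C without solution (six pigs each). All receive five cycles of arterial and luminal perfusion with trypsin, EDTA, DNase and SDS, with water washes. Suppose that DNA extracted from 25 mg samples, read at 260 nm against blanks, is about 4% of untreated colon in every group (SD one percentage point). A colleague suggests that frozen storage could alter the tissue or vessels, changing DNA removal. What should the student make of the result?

Consider what a cell in the colon wall goes through. After the heparin flush it runs short of oxygen and, if stored, freezes slowly. Ice grows around it, salts concentrate and its membranes are damaged. Over the months the tissue surface may dry, and on thawing nucleases may nick its DNA, but most of that DNA stays put. Then come five rounds of trypsin, EDTA, DNase, SDS and water. Fresh and frozen cells alike are broken open, stripped of protein and have their DNA digested and washed away, so any head start from freezing probably matters little by the end.

Your colleague's concern is reasonable, because a cell beyond a torn or blocked vessel might receive less reagent. However, the blood was flushed out before freezing, the lumen provides a second route, and your comparison measures this very outcome. If storage left just an extra 5% of the sampled tissue untouched, residual DNA would rise from 4% to roughly 9%. With six pigs per group and an SD of one point, the 95% uncertainty on a difference between groups is roughly 1.3 points, so you would have seen that easily.

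Could an assay floor be making the groups look alike? Absorbance also registers RNA and extraction carryover, so some of the 4% may not be DNA. But retained DNA would add to that background, so a substantial failure of removal would still show. Only small differences between already well-cleared samples could be hidden.

The student can take the result at face value: up to six months at −20 °C made no appreciable difference to DNA removal under this protocol, with measured DNA about 96% lower in every group. Whether the vessels and matrix remain mechanically sound is a separate question, but any storage damage did not materially impair clearance in the sampled tissue.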